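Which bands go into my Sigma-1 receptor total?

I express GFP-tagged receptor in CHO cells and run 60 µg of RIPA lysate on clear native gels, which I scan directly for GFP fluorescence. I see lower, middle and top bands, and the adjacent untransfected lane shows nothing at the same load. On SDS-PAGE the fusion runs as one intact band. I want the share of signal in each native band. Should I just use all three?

Summing every band is the standard approach, and it fails when one is background. That can happen on native immunoblots of heavily loaded RIPA lysate, where the antibody detects a top band even in receptor-knockout cells.

You are reading GFP directly, however, so no antibody is involved, and your empty untransfected lane rules out lysate fluorescence. Use all three. On an unsaturated scan, subtract the local baseline and divide each band by their sum within that lane. Report the results as shares of fluorescent receptor signal after extraction.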